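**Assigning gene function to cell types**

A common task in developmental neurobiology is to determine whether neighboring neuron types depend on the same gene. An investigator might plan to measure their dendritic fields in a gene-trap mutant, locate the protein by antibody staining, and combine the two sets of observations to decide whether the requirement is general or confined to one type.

Both observations can be falsely negative in the same cells. In mouse retina, the Sema6a LacZ trap impairs ON starburst cells but appears to spare OFF cells, whose protein can also escape staining. Germline deletion nevertheless reduces OFF arbor area by nearly half.

Other traps require separate validation. Compare the trap with a deletion verified for protein loss and with wild types, matching background, age and labeling. Revisit negative staining across development using whole-cell imaging plus a tagged allele or single-cell sequencing. Call a requirement selective only when the deletion also spares the cells.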